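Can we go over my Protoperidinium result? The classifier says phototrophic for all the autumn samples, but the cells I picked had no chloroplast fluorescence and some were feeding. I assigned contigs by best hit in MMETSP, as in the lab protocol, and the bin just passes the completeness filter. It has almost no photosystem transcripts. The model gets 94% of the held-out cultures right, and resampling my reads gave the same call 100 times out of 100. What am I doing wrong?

The classifier is very probably wrong, and your cells are right. Protoperidinium is a heterotrophic genus, as your observations support. The 94% applies to cultures, which need no binning, and resampling only shows that the call is repeatable, since every resample carries the same reference bias.

I would consider three causes, in this order:

1. The reference has left the bin sparse or biased. MMETSP covers heterotrophic dinoflagellates poorly, so best hits recover mainly conserved genes and scatter the rest among relatives. The model may read missing feeding genes as unexpressed, which can reverse a call even when the bin passes the filter. Check which reference actually supplied the name, then rebin with EukProt plus published Protoperidinium single-cell transcriptomes. Keep the settings identical and compare the calls before trying last common ancestor assignment. A changed call implicates the reference, but agreement does not clear it, since EukProt includes much of MMETSP. In each bin, also compare summed expression for photosynthesis and carbon fixation with digestion, and distrust a phototrophic call with so little photosynthesis behind it.

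2. The model does not transfer to this lineage. If its dinoflagellates are mostly photosynthetic, it may have learned that dinoflagellate expression means phototrophy. Add heterotrophic dinoflagellates to the training set and validate by holding out whole genera.

3. The bin includes algal relatives or prey. This is less likely with so few photosystem transcripts, but poly(A) selection misses many plastid-encoded messages. Check nuclear genes for light-harvesting proteins, PsbO and form II RuBisCO, and remove contigs that group with algae in gene trees.

To separate these, run a good Protoperidinium transcriptome through the model, first whole and then cut down to the gene families in your bin. Use Noctiluca or Oxyrrhis as further controls, provided they were not in training. A wrong call on the whole transcriptome implicates the model or its input processing, so confirm that your normalisation and Pfam version match the training data. A call that flips after trimming implicates gaps in the bin. If both are right, look at which features drive your prediction and inspect those contigs.

If it still fails, report Protoperidinium as heterotrophic from microscopy and mark the prediction as unreliable. Next time, wash and freeze some picked cells for low-input RNA sequencing, which would give you a local reference.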